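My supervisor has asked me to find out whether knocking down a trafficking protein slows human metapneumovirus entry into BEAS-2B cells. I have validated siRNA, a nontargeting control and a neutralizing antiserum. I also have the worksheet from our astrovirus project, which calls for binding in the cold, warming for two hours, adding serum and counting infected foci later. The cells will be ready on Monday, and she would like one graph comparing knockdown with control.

The number I cannot carry over is the two hours. It describes astrovirus escaping a particular kind of antibody in different cells. With metapneumovirus in BEAS-2B, I should expect over half the bound infectious virus to be beyond the antiserum's reach within about ten minutes. By two hours, even a severalfold slower culture could have caught up, and I would wrongly report no effect.

Could I work from a fusion or genome release time instead? That is unreliable too. Metapneumovirus escapes before or alongside fusion, whereas astrovirus is halfway through genome release at roughly 40 minutes yet needs about an hour for half-escape from a monoclonal and two for serum. The timing belongs to the virus, cells and stopping procedure together. Even my ten minutes is only a guess for our antiserum, so I will sample widely.

1. I will settle on one antiserum dilution, exposure time and temperature, and recalibrate if I alter them or replace the serum.
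2. I will treat bound virus before any warming and look for almost no foci. Many survivors would send me back to check serum strength and cold handling.
3. Using control cells, I will add antiserum at 0, 5, 10, 20, 30, 60 and 120 minutes, continuing later if counts have not leveled off.
4. At each time I will calculate foci with antiserum divided by foci without it, then interpolate where this crosses 0.5. If five minutes is already past halfway, I will first repeat at one, two and three minutes.
5. I will compare knockdown and control at the crossing time under identical conditions. Each needs its own antiserum-free wells, because knockdown could also change binding or replication. Slower entry should give a smaller fraction.
6. I will follow up any delay with an antibody-free fusion assay and compare fold changes. The gap between the two assays' half-times would not measure an intermediate step.

I will label the graph "fraction escaping antiserum." Claiming a true internalization time would require inactivating surface virus chemically or enzymatically.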